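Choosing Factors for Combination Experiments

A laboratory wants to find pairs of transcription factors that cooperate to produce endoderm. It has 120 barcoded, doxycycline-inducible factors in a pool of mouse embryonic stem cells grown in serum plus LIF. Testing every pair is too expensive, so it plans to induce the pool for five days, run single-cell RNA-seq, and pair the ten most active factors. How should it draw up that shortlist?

Base the shortlist on a harvest about 24 hours after induction. Potent factors alter the transcriptome within 12–24 hours despite LIF. Their cells then divide slowly and die more often while undifferentiated neighbors multiply, so even by day three the best candidates may be too scarce to rank. Every pair containing them would go untested.

Rank factors by their cells' expression distance from controls, excluding the screened genes, and check for rising endoderm markers. An optional 72-hour harvest can add slower factors, but keep early hits that have vanished. Evidence for this timing is limited, so pilot a few known factors first.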